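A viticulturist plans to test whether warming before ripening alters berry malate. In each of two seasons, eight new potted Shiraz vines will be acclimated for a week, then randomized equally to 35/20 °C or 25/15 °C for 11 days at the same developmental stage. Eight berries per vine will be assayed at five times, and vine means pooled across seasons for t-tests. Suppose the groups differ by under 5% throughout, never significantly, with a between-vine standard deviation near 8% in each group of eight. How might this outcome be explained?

With eight vines per group and an 8% standard deviation, the standard error of the difference is about 4%, giving a 95% interval of roughly ±9%. Small effects could be missed, but large ones would show.

Could pooling conceal a response? Treatments are balanced within seasons, so cancellation would require warming to raise malate one year and lower it the next. That is unlikely with the same stage and controlled temperatures, and large opposing responses would inflate the modest spread.

Before ripening, berries are storing malate, and warmth can accelerate both synthesis and breakdown. The best explanation is that this warming has little net effect on malate at this stage.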